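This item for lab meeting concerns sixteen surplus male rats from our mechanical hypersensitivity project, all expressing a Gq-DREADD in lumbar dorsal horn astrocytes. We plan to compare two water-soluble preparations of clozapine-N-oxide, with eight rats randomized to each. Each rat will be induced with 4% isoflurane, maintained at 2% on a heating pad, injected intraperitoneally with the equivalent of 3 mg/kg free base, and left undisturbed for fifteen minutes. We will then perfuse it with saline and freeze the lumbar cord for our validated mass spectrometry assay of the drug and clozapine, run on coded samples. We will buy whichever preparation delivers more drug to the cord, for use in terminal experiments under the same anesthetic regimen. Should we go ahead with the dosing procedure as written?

The main thing that could undermine this comparison is the anesthetic. Isoflurane alters blood pressure, gut perfusion and hepatic clearance, and may affect entry into the cord, so the concentrations could differ from those in awake rats. However, you are choosing a preparation for terminal experiments under the same regimen, so these are the conditions you should test. The heating pad addresses the cooling that would otherwise slow absorption and metabolism.

Fifteen minutes may fall before the peak, particularly for clozapine formed from the parent drug, and a single sample cannot separate faster delivery from greater total exposure. Yet both preparations supply the same molecule in solution by the same route, and an early concentration is a reasonable basis for a purchase intended for acute work. The result will describe delivery at that time.

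Different salt weights could give one product an unearned advantage, but you are dosing by free base equivalent. Drug left in spinal vessels could masquerade as tissue delivery, but saline perfusion deals with that. Conversion to clozapine could hide part of the active exposure, but your validated assay measures both compounds.

Could the receptor itself interfere? Activating astrocytes might change local blood flow, but every rat expresses the DREADD, and randomization spreads differences in expression and prior history between the groups. Any pain-promoting effect of that activation is not a reason to change the dosing, since the animals remain anesthetized and never recover.

An intraperitoneal injection occasionally lands in gut or fat, adding scatter. That should not favor either preparation, and eight rats per group with coded samples is reasonable for finding a large difference, although a small one could be missed.

Yes, go ahead with the dosing procedure as written. I expect measurable drug in the cord with both preparations, quite possibly at similar levels, in which case price and convenience can decide. I am confident that the design gives a fair comparison for your intended use, though I cannot predict which product, if either, will come out ahead.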